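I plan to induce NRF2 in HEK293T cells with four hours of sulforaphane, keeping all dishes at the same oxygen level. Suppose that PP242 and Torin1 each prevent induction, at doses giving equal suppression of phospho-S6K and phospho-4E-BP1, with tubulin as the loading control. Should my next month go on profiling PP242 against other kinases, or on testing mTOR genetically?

Best answer: Low oxygen can blunt NRF2 induction, but your dishes share the same level, so it cannot explain the difference.

This resembles a familiar trap, in which a drug's side activity gets attributed to its nominal target. In HEK293T cells, PP242 can block induction, probably off-target, while Torin1, rapamycin and starvation fail to. Reports conflict, so each lab needs to check. But that explanation depends on the effect being peculiar to one compound.

Your supposed result already contains the check. Torin1 is chemically distinct, and it reproduces the block at matched mTORC1 suppression. That makes mTOR involvement plausible, on firmer grounds than NRF2's short half-life could provide. Take the ordinary next step and skip the profiling. Deplete mTOR, verify the depletion, and compare NRF2 with and without sulforaphane against control cells.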